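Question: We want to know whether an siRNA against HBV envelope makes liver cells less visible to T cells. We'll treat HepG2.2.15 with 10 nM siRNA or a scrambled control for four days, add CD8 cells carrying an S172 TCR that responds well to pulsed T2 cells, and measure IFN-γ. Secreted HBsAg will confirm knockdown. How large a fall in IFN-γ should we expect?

Best answer: Your baseline assumes that a receptor proven on added peptide will also detect what one particular line makes for itself. Those are different demands. Pulsing loads the surface directly, whereas natural display depends on protein supply and processing, and can fall below a receptor's threshold even when the protein is easy to measure.

S172 TCRs can give no response to untreated HepG2.2.15, so you may have no signal to lose. You might then decide that knockdown doesn't affect recognition, or that the TCR can't see processed antigen. The miss is documented for very few receptors. It may reflect low envelope combined with modest avidity, with a possible contribution from the cell background.

Keep the TCR even if this line leaves it silent, and establish a baseline before estimating any fall. Test HepG2.2.15 beside high-envelope HepG2-SML and HLA-A2-positive HeLa transfected with full-length S, plus antigen-negative HepG2 and HLA-A2-positive HeLa. Use TCR-positive effectors at 1:1 to 1:50. Read viability as well, at 72 hours for the hepatoma lines, because HepG2-SML can be killed with little IFN-γ. Then do the knockdown in a target that gives a clear, specific response.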